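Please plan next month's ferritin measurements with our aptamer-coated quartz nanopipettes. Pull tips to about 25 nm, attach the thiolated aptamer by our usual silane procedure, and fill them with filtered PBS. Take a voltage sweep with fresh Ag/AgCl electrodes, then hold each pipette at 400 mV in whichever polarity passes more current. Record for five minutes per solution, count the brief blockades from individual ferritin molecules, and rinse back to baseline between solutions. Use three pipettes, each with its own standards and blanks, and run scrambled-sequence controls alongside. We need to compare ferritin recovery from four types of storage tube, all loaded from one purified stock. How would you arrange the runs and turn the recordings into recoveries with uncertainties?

Ferritin is about 12 nm across, so it should give clear blockades in a coated 25 nm tip, but capture rates will differ between pipettes. Each pipette's own standards take care of that. The aptamer also adds charge and can hold ferritin near the opening, which risks changing later count rates. Persistent occupancy in so small a pore should usually shift the current, however, so the return to baseline and the blanks give me reasonable protection. Brief events may occur with the scrambled sequence too, but with purified ferritin that would question selectivity without invalidating a calibrated count.

The electrodes are consumed as they pass current, yet a few nanoamps for five minutes converts only about ten picomoles of silver chloride, which is negligible. The voltage drives electroosmotic flow as well as electrophoresis, so the more conductive polarity need not capture best, but the standards will reveal a poor response. Their containers may adsorb ferritin too, although a shared proportional loss cancels when I compare tubes. I am fairly confident the method can stand as written.

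I will load three tubes of each type and measure all twelve on every pipette, in three randomized blocks containing one tube per type, with the standards, blanks and freshly diluted stock spread among the blocks and scrambled controls alongside. Using a fixed polarity and detection threshold per pipette, I will convert blank-corrected event rates into concentrations and divide by the stock result at the same nominal dilution. Counting error will be about 5% for 400 events. I will fit log recovery by tube type, allowing for pipette, block and individual tube, and report recoveries and between-type ratios with 95% intervals that include calibration and stock uncertainty, treating tubes as the independent replicates.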